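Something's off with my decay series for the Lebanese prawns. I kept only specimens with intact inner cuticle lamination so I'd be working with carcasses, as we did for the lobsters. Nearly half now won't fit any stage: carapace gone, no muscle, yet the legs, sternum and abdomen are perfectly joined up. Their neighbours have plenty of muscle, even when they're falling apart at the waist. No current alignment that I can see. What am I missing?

Your misfits are very probably moults. A prawn escapes by lifting its carapace, which readily comes away, leaving the sternum, legs and abdomen joined but empty. The neighbours that retain muscle while separating at the waist are behaving like decaying carcasses.

The weak step is borrowing the lamination filter from lobsters. Resorption before moulting can visibly alter their thick inner cuticle, but a thin prawn shell can be shed with even its fine inner laminae intact, so your filter lets moults through.

I would rebuild the series this way:

1. Rescore everything without reference to lamination, including the specimens you rejected, since some may be carcasses with degraded cuticle. Use muscle or gut contents for carcasses, and emptiness combined with a lifted or missing carapace and an articulated remainder for probable moults. Emptiness counts here because the neighbours preserve muscle. Leave the rest indeterminate.

2. Check part and counterpart under raking light and 365 nm ultraviolet. Phosphatised muscle often fluoresces, but so does cuticle, so look for fibres under magnification. A missing carapace may simply be on the other slab. Search a few centimetres around each specimen too, as an intact, detached carapace supports moulting.

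3. Compare the groups bed by bed, starting with shared slabs as your quickest test. Prolonged decay is the main alternative, but it should produce intermediates, with legs and abdominal segments loosening as muscle disappears. Two distinct groups on one surface favour moulting. Scavenging is less likely because it usually tears cuticle and disturbs limbs.

4. Stage only the carcasses, scoring soft tissue and articulation separately. Then repeat with the indeterminate specimens included, because requiring soft tissue will remove the latest decay stages.

If the distinction remains unclear, put about ten fresh moults and ten dead modern prawns in separate jars of seawater and photograph them daily for two to three weeks. Sectioning a few extra moults will also test the lamination criterion directly.

Keep the misfits as their own dataset. Such delicate shells staying joined up are useful evidence of quiet water, consistent with the lack of alignment.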